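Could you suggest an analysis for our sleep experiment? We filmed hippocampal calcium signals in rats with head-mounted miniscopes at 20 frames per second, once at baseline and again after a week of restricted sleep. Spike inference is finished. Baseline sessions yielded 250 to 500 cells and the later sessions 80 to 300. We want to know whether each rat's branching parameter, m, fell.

Compare sessions at one common cell count. Multistep regression underestimates m when spikes from a fixed subset of cells are summed into slow frames, often severely below about 100 cells, so losing cells alone could mimic your effect.

For every session, estimate m from many random subsets of increasing size. Blind to condition, pick a count on the plateau, probably at least 125. Average repeated draws at that count, then run your paired comparison. Exclude and report rats with either session below it, because shrinking everyone to 80 leaves a bias that varies with the true m.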